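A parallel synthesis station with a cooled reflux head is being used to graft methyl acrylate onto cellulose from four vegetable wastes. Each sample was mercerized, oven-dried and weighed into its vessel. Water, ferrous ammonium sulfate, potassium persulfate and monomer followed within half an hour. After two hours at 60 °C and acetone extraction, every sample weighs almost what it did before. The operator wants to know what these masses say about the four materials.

Extracted mass is starting mass plus attached polymer, so percent grafting = 100 × (extracted dry mass − starting dry mass) / starting dry mass. Polymer attaches only where reagents reach, and drying probably closes the pores. Near-zero gains may therefore reflect drying and cannot rank these materials.

It follows that access must be restored first. Stir 0.5 g in 100 mL of water for 24 hours at room temperature, then graft in that water with equimolar iron and persulfate. Confirm against replicate unsoaked portions. Leave nitrogen until later, since it cannot reopen pores.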